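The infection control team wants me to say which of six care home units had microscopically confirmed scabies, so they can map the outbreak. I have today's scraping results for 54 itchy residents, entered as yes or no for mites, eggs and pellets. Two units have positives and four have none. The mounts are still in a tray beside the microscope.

A quick map could show the outbreak confined to two units while evidence from the others sits in that tray. Some slides may carry only blade-cut mites or hatched shells, which have no place on this form. I could be short by as much as a third of the positives, though that figure is too uncertain to use as a correction. One overlooked slide could change a unit's status.

So I'll save the tray now and ask whether pieces were counted. Unless they reliably were, we reread at 100× with reference images alongside. I want separate entries for mites, complete eggs, pellet piles, mite parts (legs, mouthparts, bits of body) and broken shells (joined halves, single halves, slivers, scraps). Pellets alone need two experienced readers to agree. Slivers and scraps get a photograph and another pair of eyes.

For each unit I'll tabulate positive slides over slides examined, before and after including fragments, and flag any unit confirmed solely by slivers or scraps. Units still without findings get labelled "not confirmed", because scrapings can miss infestation.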